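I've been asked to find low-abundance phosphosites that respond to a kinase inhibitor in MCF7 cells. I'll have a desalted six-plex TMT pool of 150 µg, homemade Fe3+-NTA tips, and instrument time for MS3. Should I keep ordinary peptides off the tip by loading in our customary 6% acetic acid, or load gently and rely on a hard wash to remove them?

Ratio compression is what everyone asks about, but MS3 should largely handle that. I'm less comfortable borrowing conditions from bare molecules for decorated ones. Extra bulk can weaken an interaction before the experiment proper begins. I remember that a large fluorescent degradation tag on a Toxoplasma kinase impairs parasite movement before anyone triggers degradation, probably through its size.

My equivalent would be TMT weakening capture before I've measured anything. That is in fact the known direction: labeled phosphopeptides tend to flow through Fe3+-NTA and TiO2 under ordinary loading conditions, including 6% acetic acid on these tips. I could lose the faint sites I'm after and overlook the inhibitor's targets.

So I'll load gently, in 0.5% acetic acid at about pH 3, made from 250 µL of glacial acid in 50 mL of water. Once the peptides are bound, I'll wash with 1% trifluoroacetic acid in 80% acetonitrile, then loading buffer. I'll save the flow-through, and measure recovery in a pilot using labeled standards added before and after enrichment.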